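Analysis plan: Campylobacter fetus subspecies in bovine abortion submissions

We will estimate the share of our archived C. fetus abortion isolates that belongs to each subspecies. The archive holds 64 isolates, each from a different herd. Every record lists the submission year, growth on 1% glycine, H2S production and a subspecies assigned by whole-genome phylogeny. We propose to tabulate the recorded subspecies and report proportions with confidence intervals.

A quick tally would overstate subsp. fetus if the names rested on growth at 1% glycine, because venerealis can tolerate up to 1.1%. Names assigned that way need genetic typing, or a concentration series showing growth above 1.1%. Ours come from genome phylogeny, so glycine tolerance cannot have distorted them, and no retesting is required. We will use the recorded assignments, divide each subspecies count by 64, and give 95% Wilson intervals. The estimates will describe the isolates submitted to this laboratory.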